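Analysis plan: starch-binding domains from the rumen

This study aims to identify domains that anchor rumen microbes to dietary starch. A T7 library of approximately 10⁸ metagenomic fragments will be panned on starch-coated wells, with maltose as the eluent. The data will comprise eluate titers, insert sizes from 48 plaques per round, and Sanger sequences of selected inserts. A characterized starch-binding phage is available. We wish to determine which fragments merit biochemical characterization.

The primary analysis will use round eight. Net enrichment, E, may be only 10- to 15-fold per round, so a conventional three-round endpoint would leave a clone starting at 10⁻⁸ no commoner than about one in 30,000.

The required rounds will be calculated as log(target odds / starting odds) / log(E), with odds defined as f/(1−f) for clone fraction f. A 10% target requires six or seven. Because evidence for the assumed E is sparse, we will dilute the control into insertless phage at 10⁻⁴, 10⁻⁶ and 10⁻⁸, monitor it by plaque PCR, and revise the endpoint accordingly.

Every round will be archived. Detection probability will be reported as 1−(1−f)^48, and neither flat titers nor an early absence of repeats will justify stopping.

Candidates will be defined by recurring insert sizes with matching sequences. They will count as binders only after the purified protein binds in a multivalent assay, and specificity will not be inferred from maltose elution. Since prolonged selection favors a few clones, often from abundant organisms, the list will not be treated as a census.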